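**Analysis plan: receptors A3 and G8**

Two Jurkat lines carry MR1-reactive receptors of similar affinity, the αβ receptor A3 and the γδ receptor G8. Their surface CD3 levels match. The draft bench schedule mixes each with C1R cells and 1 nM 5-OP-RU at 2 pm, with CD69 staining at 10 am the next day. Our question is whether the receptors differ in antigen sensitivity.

The schedule leaves 20 hours before staining, long enough for a receptor roughly tenfold less sensitive to reach the same CD69 plateau. We will instead stop cocultures and all controls, including anti-CD3, at 6 pm, after 4 hours, and compare CD69 intensity and percentage positive. To quantify any gap, we will test 0.0001–1 nM ligand and divide the weaker receptor's dose by the stronger's at equal response. Because this timing is only lightly supported, a pilot will verify that the stronger response is detectable and still rising.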